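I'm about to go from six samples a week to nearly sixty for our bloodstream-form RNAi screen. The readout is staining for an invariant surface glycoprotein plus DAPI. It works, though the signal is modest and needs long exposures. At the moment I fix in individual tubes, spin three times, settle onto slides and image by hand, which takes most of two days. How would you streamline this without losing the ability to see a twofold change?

Move to 96-well plates and automated imaging. Fix equal cell numbers in V-bottom plates, then wash and stain with a multichannel pipette, spinning at 1,000 g for 5 minutes. Spin about 100,000 cells per well onto polylysine-coated glass-bottom plates.

Autofocus on DAPI, use 2 × 2 binning to shorten exposures, and measure median background-subtracted intensity for 300 cells per well in CellProfiler. Keep settings constant, with uninduced and secondary-only controls on every plate.

If you only need intensity and DNA content, a plate-loading cytometer is faster, leaving just the hits to image.

Before scaling up, check that replicates of a known twofold reduction separate cleanly from controls. If you fix at room temperature or above, try washing in ice-cold PBS with 10 mM glucose and fixing on ice, as warmer formaldehyde may crosslink the VSG coat over your target. Keep fixation temperature uniform across wells, and avoid shortcuts such as fixing in warm medium, which could cost signal you can't spare.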